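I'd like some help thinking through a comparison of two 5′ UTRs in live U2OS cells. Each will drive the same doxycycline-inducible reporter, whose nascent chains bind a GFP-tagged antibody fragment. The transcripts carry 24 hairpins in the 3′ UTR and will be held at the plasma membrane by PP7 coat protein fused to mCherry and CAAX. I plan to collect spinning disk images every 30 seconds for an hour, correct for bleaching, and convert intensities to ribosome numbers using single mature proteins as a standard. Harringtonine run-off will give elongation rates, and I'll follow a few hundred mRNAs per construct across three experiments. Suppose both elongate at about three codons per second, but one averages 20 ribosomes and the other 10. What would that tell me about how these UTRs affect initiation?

At steady state, the number of ribosomes on a transcript equals the initiation rate multiplied by the time each spends translating. With the same coding sequence and elongation speed, that time is the same for both constructs. A wrong conclusion despite good controls would therefore need something that distorts the two ribosome counts unequally.

One candidate is the intensity conversion. Ribosomes partway through the epitope array carry fewer antibody fragments than a mature protein, so dividing by the single-protein signal underestimates their number unless position is allowed for. The standard cannot reveal this. However, both constructs have the same coding sequence, so the factor cancels in the ratio. Queuing could upset that cancellation, but on a reporter of roughly 1,500 codons, 20 ribosomes would be about 75 codons apart, against a footprint of about ten. The matching run-off rates also argue against unequal queuing.

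The other candidate is which transcripts enter the average. Selecting only green spots would omit silent mRNAs, and neither calibration nor run-off would expose the omission. Here, though, mCherry identifies tethered transcripts independently of translation, so silent periods can be included. Tethering and the hairpins are common to both constructs, and there is no particular reason for them to create a twofold difference.

The result would therefore mean that the UTR with 20 ribosomes supports about twice the average rate of productive initiation on the reporter. The absolute rate is the ribosome number multiplied by three codons per second and divided by the coding length. For an illustrative 1,500 codons and position-corrected counts, that gives roughly 2.4 versus 1.2 initiations per minute. The averages alone do not identify whether recruitment, scanning or start-site selection differs, but the hour-long traces can show whether the weaker UTR initiates more slowly while active or spends more time switched off.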